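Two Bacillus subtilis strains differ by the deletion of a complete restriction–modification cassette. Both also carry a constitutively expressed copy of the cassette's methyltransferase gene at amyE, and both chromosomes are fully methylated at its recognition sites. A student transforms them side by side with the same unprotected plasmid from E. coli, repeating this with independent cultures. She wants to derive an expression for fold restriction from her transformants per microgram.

Write the parent's efficiency as B/R, where R is fold restriction and B covers uptake and all other barriers. The deletion strain's efficiency is B′, so deletion divided by parent equals R × B′/B.

The background terms can differ when losing a methyltransferase derepresses a methylation-dependent nuclease. Here the copy at amyE maintains methylation in both strains, so that cannot be triggered, and the usual cancellation applies.

Thus R equals deletion efficiency divided by parent efficiency. Average the paired log ratios, calculate their t interval, and exponentiate the mean and limits.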